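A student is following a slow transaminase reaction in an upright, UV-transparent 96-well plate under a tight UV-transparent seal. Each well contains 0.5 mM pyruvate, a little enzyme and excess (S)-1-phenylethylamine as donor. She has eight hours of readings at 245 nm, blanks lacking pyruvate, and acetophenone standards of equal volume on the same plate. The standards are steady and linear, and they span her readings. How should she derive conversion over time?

The calculation depends on what the donor becomes. With 2-(4-nitrophenyl)ethan-1-amine, the deaminated donor reacts with more donor to give a red precipitate and an opaque suspension. That assay calls for shaking the plate inverted under clear adhesive film, then reading it upright through the same film, where the solid has formed a transparent layer.

Here the donor is 1-phenylethylamine, which becomes acetophenone. This stays dissolved at these concentrations, so there is no solid to collect, and the ordinary upright readings are appropriate.

Each pyruvate aminated releases one acetophenone. By the Beer–Lambert law, a dissolved absorber adds absorbance in proportion to its concentration and the path length. Equal volumes give equal paths, so samples and standards share the line A = mc + b, where A is blank-corrected absorbance, m is the slope and b is the intercept.

Rearranging gives c = (A − b) / m. With c in mM, percent conversion is 100 × c / 0.5. She should apply this at every time point and take the initial rate from the early linear portion.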